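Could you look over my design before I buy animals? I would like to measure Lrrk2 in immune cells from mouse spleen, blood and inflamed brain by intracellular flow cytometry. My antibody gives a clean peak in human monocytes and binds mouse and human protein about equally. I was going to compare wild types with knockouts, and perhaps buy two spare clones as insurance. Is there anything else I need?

Spend the clone money on JAX 012466, a BAC transgenic line overexpressing unmutated mouse Lrrk2 from its own promoter. Equal binding does not guarantee equal signal. Mouse macrophages have only about 20% of the human amount, so wild types may sit on top of knockouts with any of your clones. The transgenics bring that amount close to human levels.

Make them your measurement group, process knockouts every time, and add a few nontransgenic littermates. Begin with surface-stained, fixed and permeabilized splenocytes. Titrate Alexa Fluor 647-conjugated c41-2 for the best transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells. If only the transgenics shift, native protein is below your detection limit. If nothing shifts, repair the stain before moving to brain.

For each tissue and cell type, subtract the knockout median from the transgenic median. Describe the result as overexpression, which could affect how the cells behave.

The evidence is slim and the species comparison comes from culture, so let those littermates show what you can detect. If you need native amounts, immunoblot sorted cells.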